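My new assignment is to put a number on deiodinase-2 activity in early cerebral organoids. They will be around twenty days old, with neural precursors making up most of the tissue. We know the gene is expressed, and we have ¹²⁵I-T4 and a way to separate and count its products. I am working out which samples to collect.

Sampling medium is tempting, but what would an absent T3 peak mean? The enzyme could be working while deiodinase-3 destroys its product or, more speculatively, precursors store it.

I therefore need sonicated tissue, with unlabeled T3 competing for deiodinase-3. My starting mixture will contain 100 µg protein, tracer, 1 nM T4, 20 mM dithiothreitol and 10 nM T3. Following an hour at 37°C, I will extract it all in cold methanol and count the separated T3, subtracting a buffer-only control. Provided formation is linear, that measures capacity without depending on export.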